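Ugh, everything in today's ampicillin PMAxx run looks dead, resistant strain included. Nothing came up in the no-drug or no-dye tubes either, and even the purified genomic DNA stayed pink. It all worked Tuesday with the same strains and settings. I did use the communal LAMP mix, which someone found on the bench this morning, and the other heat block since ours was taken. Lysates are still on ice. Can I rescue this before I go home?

Yes, very likely, because your lysates are probably fine. Purified DNA staying pink means the LAMP step failed, so this run says nothing about viability yet. The mix left on the bench is my first suspect, followed by the borrowed block being at the wrong temperature.

1. Keep the lysates on ice and find an unopened or properly frozen aliquot of LAMP mix. You don't need to repeat the ampicillin or PMAxx steps.

2. Get your usual block back, or use a thermocycler at your normal temperature, typically 65°C, with the lid heated. Meanwhile, check the borrowed block with a thermometer in a tube of water, and make sure your tubes fit its wells snugly.

3. If you have enough mix and lysate, rerun everything now with fresh mix on the trusted heater, including genomic DNA and a water blank. Use Tuesday's volumes and timing, which should get you an answer in about an hour. If either is scarce, run just the controls first.

4. Alongside, run two extra genomic DNA tubes, one with the suspect mix on the trusted heater and one with fresh mix in the borrowed block. Provided the main positive control works, whichever stays pink identifies a culprit.

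Read the samples only if the genomic DNA and no-dye tubes turn yellow and the blank stays pink. If genomic DNA fails even with fresh mix on the trusted heater, remake the primer mix from stocks and try another DNA aliquot, since omitted or misdiluted primers would also blank the whole run. If genomic DNA works but the no-dye lysates don't, dilute them 1:10 in nuclease-free water to reduce inhibitors and buffer carryover.

If there's no good mix tonight, freeze the lysates at −20°C and go home. The PMAxx modification is covalent once photoactivated, so the live/dead difference will keep until tomorrow. Label the communal tube as suspect before you leave, so nobody else loses a day.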